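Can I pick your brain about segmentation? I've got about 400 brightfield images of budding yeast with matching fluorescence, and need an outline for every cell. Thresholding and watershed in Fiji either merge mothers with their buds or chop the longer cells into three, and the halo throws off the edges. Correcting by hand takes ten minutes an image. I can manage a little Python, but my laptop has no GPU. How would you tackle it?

I'd use a pretrained neural network, starting with Cellpose and its cyto3 model, which handles halos and elongated cells much better than watershed. Install it in a fresh Python environment with pip install "cellpose[gui]<4", since version 4 uses a much heavier model. Expect seconds to a minute or so per image on your laptop, so all 400 can run overnight.

First try five to ten representative brightfield images in the graphical interface. Set the diameter to that of a typical mother, about 5 µm divided by your pixel size, and leave the flow threshold at 0.4 and cell probability threshold at 0. If small buds are missed, lower the latter to -1 or -2 and try a slightly smaller diameter. Segment on brightfield alone so that dim fluorescent cells aren't selectively lost.

If errors remain, correct those images and train from cyto3 within the interface, including plenty of long cells and tiny buds. Label every cell in each training image, and be consistent about where the edge sits within the halo and when a bud counts as separate. Training is slow on a CPU, so use crops or a free Google Colab GPU. Check the result against five hand-corrected images that you kept out of training, then run the whole folder.

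If mothers and buds still merge, try YeaZ with its brightfield weights, as it was designed to find those boundaries. If you'd rather avoid Python, ilastik runs happily on a laptop, though it is weaker on touching cells.

Save the masks as label TIFFs and measure the original fluorescence with scikit-image's regionprops, or export the outlines as ROIs for Fiji. Exclude cells touching the border and subtract the background for each image. Before measuring, overlay a few masks on the fluorescence, because a shift of just a couple of pixels between channels can badly distort membrane signal.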